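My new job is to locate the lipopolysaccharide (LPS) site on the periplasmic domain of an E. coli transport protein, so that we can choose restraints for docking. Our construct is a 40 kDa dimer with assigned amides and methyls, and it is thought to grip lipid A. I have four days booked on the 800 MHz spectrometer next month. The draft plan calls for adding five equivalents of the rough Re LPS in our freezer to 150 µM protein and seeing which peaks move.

The ligand has to change. In fast exchange, a peak moves by Δδmax × [L]/(Kd + [L]), and [L] counts only free, accessible material. Five equivalents of poorly soluble rough LPS may supply very little, and detergent may not rescue it. Smooth LPS also carries lipid A, but its O-antigen helps it disperse, although it still aggregates. This is my revised plan.

1. I will obtain smooth LPS free of protein, nucleic acid and capsular polysaccharide, and dose it by mass because its chain lengths vary.
2. For this dimer, I will use deuterated, methyl-labelled protein and TROSY. Protein and ligand will share detergent-free 50 mM phosphate, pH 8, with 150 mM NaCl, at 35 °C.
3. I will record LPS-free spectra, add 0.1 mg/mL, and divide each intensity by its starting value at every point. Domain-wide fading can occur by 0.2–0.5 mg/mL, probably through micelle binding. It would not define a site, and lowering the dose might not reveal shifts.
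4. If the signals survive, I will proceed to 0.8 mg/mL, or towards 2 mg/mL if movement is slight.
5. I will calculate √(ΔδH² + (0.14ΔδN)²) for each amide and flag values above twice the standard deviation, a threshold that may be just 0.02 ppm. Vanishing peaks get their own list. I expect no saturation and will fit no Kd.
6. I will check that affected amides and methyls form one patch, viewing the whole dimer in case it spans the interface.
7. If we can get carbon-13-labelled LPS, I will add unlabelled protein to it. A new upfield acyl methyl signal with unchanged O-antigen signals would justify docking without the O-antigen.

This approach rests on one transport system and one laboratory-purified serotype, and the failure of rough LPS is poorly documented. I will therefore try our batch on a small sample before the booking. The map will give us a region, without fixing the pose.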